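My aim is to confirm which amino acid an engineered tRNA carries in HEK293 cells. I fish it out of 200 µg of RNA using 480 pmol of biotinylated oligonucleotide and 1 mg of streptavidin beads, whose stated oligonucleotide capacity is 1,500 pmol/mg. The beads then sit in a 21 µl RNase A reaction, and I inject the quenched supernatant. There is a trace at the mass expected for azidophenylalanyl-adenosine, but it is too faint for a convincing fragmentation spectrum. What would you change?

Cut the beads to 0.4 mg, calculated as 1.25 × 480 pmol ÷ 1,500 pmol/mg. Spare capacity seems harmless, but it captures little more, and digesting on an oversized pellet in 21 µl can forfeit half the signal or worse. This may vary with bead type and has not been widely tested, so try 0.2, 0.4 and 0.8 mg on one extract, three times each. Keep the least that gives nearly full signal after correcting for supernatant volume. If the spectrum still needs more ions, double your input RNA.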